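D2 receptors in a midbrain slice respond to norepinephrine as well as dopamine. I note from my reading that electrical stimulation recruits both kinds of fibre, so after a deletion confined to dopamine neurons, some of the remaining current gets credited to them although it comes from their neighbours.

I've also read about the worm spermatheca, a pouch that squeezes out fertilised eggs. A knockdown can look harmless in crawling animals yet trap embryos in immobilised ones, perhaps because body movement assists a feeble pouch. The common thread is that an endpoint doesn't reveal what produced it.

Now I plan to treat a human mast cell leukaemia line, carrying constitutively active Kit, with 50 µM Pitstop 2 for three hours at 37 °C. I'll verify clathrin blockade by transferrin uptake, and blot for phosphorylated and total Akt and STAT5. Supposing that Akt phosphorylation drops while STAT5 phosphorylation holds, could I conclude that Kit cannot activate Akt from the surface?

I'd be interfering with one contributor and assuming that I knew what remained, when another might carry on the work. Clathrin is my dopamine neuron or contracting pouch, and raft uptake my norepinephrine axon or crawling body. Transferrin says nothing about that second route.

The match isn't exact, since Kit appears to be pushed into rafts by the block itself, and then degraded faster. I therefore have to measure its amount as well as its position. Otherwise, I could credit location with a drop caused by missing receptor. Steady STAT5 wouldn't help, because Kit activates it from the endoplasmic reticulum.

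So I couldn't draw that conclusion. Pitstop 2 alone can deplete Kit within my three hours, though experience elsewhere is mixed and my line needs testing. I'll combine it with 1 µg/mL filipin to disrupt rafts, running vehicle and single drugs in parallel. I'll resolve mature Kit at 160 kDa from immature Kit at 145 kDa, and read Akt in terms of location only if the mature band survives and staining puts it at the surface.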